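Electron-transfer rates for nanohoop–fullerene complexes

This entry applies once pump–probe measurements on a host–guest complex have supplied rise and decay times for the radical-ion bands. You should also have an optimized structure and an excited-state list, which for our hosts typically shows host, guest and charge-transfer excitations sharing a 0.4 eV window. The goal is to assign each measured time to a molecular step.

Routine two-state fragment charge difference can inflate recombination couplings here 30- to 100-fold. State mixing distorts the off-diagonal charge, and the wide ground-state gap scales up the distortion. Separation couplings generally differ no more than threefold in either direction.

1. Use an optimally tuned range-separated functional, because mixing depends on state spacing.
2. Put the ground state and all low excitations, including bright ones, into one donor-minus-acceptor charge matrix. This matters most, since neither energetic distance nor apparent purity guarantees safety.
3. Diagonalize that matrix to separate neutral states (near 0) from charge-transfer states (near ±2).
4. Transform the Hamiltonian and rediagonalize within blocks, so that the cross-block elements give the couplings.
5. Extend the state list until recombination values level off, because omitted states may still contribute.
6. Take driving forces from relaxed structures with state-specific solvation, as linear response can understabilize ion pairs.
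7. Model all Marcus–Levich–Jortner rates alongside internal conversion, because the channels compete. This assumes weakly coupled, localized states.
8. Check both pairwise and multistate predictions against your kinetics, because outside results are mixed and your host may behave differently.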